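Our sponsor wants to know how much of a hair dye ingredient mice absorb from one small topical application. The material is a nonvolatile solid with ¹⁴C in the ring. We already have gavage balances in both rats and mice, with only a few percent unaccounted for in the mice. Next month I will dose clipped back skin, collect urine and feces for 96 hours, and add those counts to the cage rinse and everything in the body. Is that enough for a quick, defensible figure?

A quick figure from those samples would leave out any dye that was absorbed and then breathed out as CO₂. After a small topical dose, that can be about a quarter of uptake, even for a ring label that rats scarcely exhale. Your mouse gavage balance does not set an upper limit, because exhalation may differ with route, dose or duration. The size is poorly established, so plan to measure it directly.

Keep each mouse in a sealed glass metabolism chamber with continuous airflow and a guard over the application site. Lead the outflow through four ice-cooled traps, the first two containing isopropanol and the last two 1 N sodium hydroxide. Renew them at 4, 8, 12 and 24 hours, then daily through 96 hours. Count them individually, renewing more often if either second trap shows breakthrough.

Report absorption as your planned sum plus CO₂ and exhaled volatiles, with washed application-site skin listed separately. Recovery should be 90–110%, but also compare the deficit with uptake, since washed-off dye can make a poor balance look acceptable.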